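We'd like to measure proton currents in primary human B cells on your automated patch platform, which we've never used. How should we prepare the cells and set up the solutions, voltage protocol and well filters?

I'd start with a pilot plate, since B cells are small and capture is the main hurdle.

1. Use fresh, negatively selected cells, over 90% viable and strained, at about 1 million/mL, with high-resistance, single-hole chips.
2. Use NMDG aspartate with 100 mM MES and 2 mM EGTA inside (pH 6.0), and 100 mM HEPES and 2 mM calcium outside (pH 7.5), both near 300 mOsm. Seal in saline first, adding internal fluoride if necessary.
3. From −80 mV, apply 3 s steps to between −40 and +80 mV every 20 s, with P/4 off. If cells don't survive these, try 2 s ramps from −60 to +150 mV, subtracting leak extrapolated from each sweep's subthreshold segment.
4. Keep wells with stable seals above 1 GΩ, access below 25 MΩ and capacitance around 1 to 4 pF. Don't filter on amplitude or reversal, since tens of picoamps can be real and leak distorts tiny tails.

To confirm identity, check that bath acidification reversibly shrinks the current, then finish with 100 µM zinc.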